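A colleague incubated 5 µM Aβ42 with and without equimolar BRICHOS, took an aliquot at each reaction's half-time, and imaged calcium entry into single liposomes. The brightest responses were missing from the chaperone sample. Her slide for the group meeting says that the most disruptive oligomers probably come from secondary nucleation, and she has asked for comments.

The usual approach credits secondary nucleation with whatever its inhibitor removes, but BRICHOS can also neutralise oligomers already formed. Total loss is suspicious because primary production should continue. The bright population could be primary and the dim survivors secondary, so even “probably” should become “origin unresolved”.

She should follow both populations against fibril mass, add 2% seeds, and try an unrelated secondary-nucleation inhibitor. If bright events precede fibrils, become scarce with seeds and survive that inhibitor, they are mainly primary. Adding BRICHOS to preformed aggregates would test neutralisation directly.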